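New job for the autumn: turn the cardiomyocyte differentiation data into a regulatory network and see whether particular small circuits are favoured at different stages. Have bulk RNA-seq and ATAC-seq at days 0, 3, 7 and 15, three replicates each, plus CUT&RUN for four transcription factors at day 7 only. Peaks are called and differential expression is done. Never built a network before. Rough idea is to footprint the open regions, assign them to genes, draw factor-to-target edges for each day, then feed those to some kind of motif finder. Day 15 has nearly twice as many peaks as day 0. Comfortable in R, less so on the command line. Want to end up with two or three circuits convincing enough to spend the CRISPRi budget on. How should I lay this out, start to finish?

Your plan works, but I'd restrict the circuit search to transcription factors, which keeps it manageable and testable. Start with one consensus peak set, and check whether day 15's extra peaks reflect depth or TSS enrichment. Merge replicates by day, downsample to equal depth (ideally 50 million or more usable fragments), and run TOBIAS with JASPAR motifs. That is the main command-line work. For shallow libraries, use motifmatchr on accessible peaks in R instead.

Assign sites to promoters within 2 kb, and provisionally to the nearest expressed gene within 100 kb. Keep expressed factors, grouping those with near-identical motifs. Tune thresholds against the day 7 CUT&RUN, then apply them throughout. Twelve samples are too few to infer edges by correlation.

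In igraph, count three-node patterns against 1,000 degree-preserving rewirings per day, handling autoregulation separately. Successive rewirings can stay similar and exaggerate significance, so run four seeds and increase the swaps if their means, spreads or verdicts disagree. Stick to counts throughout, since many motif finders test a pattern's share of all subgraphs, which can give a different verdict. Compare fold enrichments and repeat at matched edge counts, because z-scores depend on network size.

Enrichment identifies circuit types, so then rank individual circuits by CUT&RUN support, expression timing, and survival across thresholds and dropped replicates. Recovering known GATA4, NKX2-5 and TBX5 links is a useful check.

Pilot three guides per factor plus non-targeting controls by qPCR. Use inducible CRISPRi so early knockdown doesn't derail differentiation, and confirm that dCas9 stays expressed at late stages.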